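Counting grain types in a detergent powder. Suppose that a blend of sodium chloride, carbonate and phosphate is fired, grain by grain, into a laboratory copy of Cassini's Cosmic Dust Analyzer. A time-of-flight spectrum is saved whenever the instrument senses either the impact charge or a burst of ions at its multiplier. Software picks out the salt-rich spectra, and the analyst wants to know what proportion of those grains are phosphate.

Recording can start in two ways here. When arriving Na⁺ starts it, the sodium line is lost. Clusters still identify chlorides and carbonates as salts, but phosphates may go unrecognized. Tabulate grain type against trigger mode. If phosphates concentrate in impact-triggered spectra, divide impact-triggered phosphate counts by impact-triggered salt-rich counts. Where about a third of salt-rich spectra qualify, pooling both modes can understate the share nearly threefold. This explanation has not been tested directly, so crop complete spectra just after Na⁺ and see which still classify as salts.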